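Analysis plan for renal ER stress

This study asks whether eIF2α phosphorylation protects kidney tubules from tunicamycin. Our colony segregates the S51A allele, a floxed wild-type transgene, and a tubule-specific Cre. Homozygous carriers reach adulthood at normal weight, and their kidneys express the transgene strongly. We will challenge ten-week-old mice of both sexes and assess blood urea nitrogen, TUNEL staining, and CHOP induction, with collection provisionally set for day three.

Cre-negative heterozygous carrier littermates will be the reference group. Cre-negative homozygotes will be analyzed separately as possible hypomorphs, since strong transcription may supply enough wild-type protein for health but too little for stress. Using them as the baseline could understate protection.

Because evidence is sparse and comes from liver, we will pilot homozygous and heterozygous carriers, with and without Cre, through day three under humane endpoints. Collection will precede deterioration in any group. Rescued homozygotes will count as controls only if their signaling, kidney injury, and survival match the reference.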